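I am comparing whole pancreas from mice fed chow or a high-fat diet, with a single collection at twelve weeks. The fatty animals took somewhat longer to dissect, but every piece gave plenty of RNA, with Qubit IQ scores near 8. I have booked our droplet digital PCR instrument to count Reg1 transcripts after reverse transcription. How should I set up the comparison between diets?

Most people would accept those scores, load equal RNA and divide target copies by reference copies. However, pancreas is full of RNase, and IQ can remain high in badly fragmented RNA. Droplets count only templates that still amplify, so slower dissection could pass for a diet effect. A reference transcript may decay at a different rate and fail to cancel it.

Start by obtaining an electrophoretic RNA integrity number (RIN) for each mouse. Without a Bioanalyzer or TapeStation, use a denaturing gel and look for crisp 28S and 18S bands with no smear. Both diets need similar integrity, preferably RIN 7 or above. Be careful between 5 and 7, and replace samples under 5, collecting the pancreas first and equally quickly in both groups. Graph raw reference copies against RIN at fixed input to test that cutoff.

Evidence that IQ misleads is sparse and comes from pig islets. To learn whether it works in your tissue, compare IQ, RIN and reference copies on the same extracts, including severely damaged ones. Publish each group's RINs and exclusions.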